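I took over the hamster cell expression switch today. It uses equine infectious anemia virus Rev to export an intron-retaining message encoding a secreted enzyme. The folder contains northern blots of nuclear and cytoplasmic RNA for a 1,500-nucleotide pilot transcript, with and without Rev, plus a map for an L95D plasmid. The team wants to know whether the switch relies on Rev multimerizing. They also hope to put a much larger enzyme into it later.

If I use that plasmid unchanged, the switch will look dependent regardless, because L95D also loses nuclear localization. I'll add an SV40 nuclear localization signal at its C-terminus. E109K would localize normally, but it is milder and might miss a requirement.

I can't assume either behaves in hamster cells, so I'll check localization and self-association first. Rescue is only partial, so I need a deficit against wild type clearly beyond that on a short Rev-dependent control. Whatever the pilot shows, I'll retest the larger message, since longer RNAs tend to need multimerization more.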